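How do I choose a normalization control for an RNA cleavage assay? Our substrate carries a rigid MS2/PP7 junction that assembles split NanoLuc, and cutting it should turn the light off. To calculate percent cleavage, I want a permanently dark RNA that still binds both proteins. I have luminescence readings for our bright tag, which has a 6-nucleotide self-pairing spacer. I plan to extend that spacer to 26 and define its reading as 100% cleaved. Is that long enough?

That control may well glow. If it does, your baseline will be too high and you will overestimate cleavage, possibly beyond 100%. In a rigid junction, extra distance tends only to reduce signal while the hairpins stay in phase. Turning one away can abolish it, even with flexible protein linkers. Choose the control this way.

1. Fold each complete candidate and count the pairs added between the hairpins relative to your bright tag. Expect one pair per two added nucleotides, since the spacer supplies both strands.

2. Multiply added pairs by 33 degrees and 0.28 nm. Your 26-nucleotide spacer adds ten pairs, giving 330 degrees and 2.8 nm. A 16-nucleotide spacer adds five, giving 165 degrees and 1.4 nm.

3. Rank by angle before distance. Expect 16 to be near background and 26 to recover partly. Applying 33 degrees to every nucleotide would wrongly make 16 look aligned.

4. Measure spacers from 6 to 30 in steps of two, and take your control from the trough. This model rests on luminescence and modeling in one scaffold family, so your minimum could lie a few nucleotides away.

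5. Test both hairpin orders before altering stems or linkers. Order can decide whether there is any light, while those alterations usually do little. Rescreen nearby spacers if you change reporters.

6. Use low-affinity SmBiT and express readings as fold change over reporter without RNA. Single hairpins and a binding-defective mutant should stay dark. Include a flexible tag as a benchmark.

7. Titrate the RNA and match control and substrate amounts. Excess RNA puts the halves on separate molecules, which also lowers light.

Finally, check that the dark candidate folds properly and still binds both proteins. Then calculate percent cleavage, within the assay's linear range, as 100 × (intact − sample) ÷ (intact − dark control).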